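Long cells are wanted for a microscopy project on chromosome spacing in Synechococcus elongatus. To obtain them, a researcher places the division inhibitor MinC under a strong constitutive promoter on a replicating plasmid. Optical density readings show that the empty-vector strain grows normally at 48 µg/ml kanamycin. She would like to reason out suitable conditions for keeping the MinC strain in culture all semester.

Let n be the plasmid copies per cell. Surviving a kanamycin dose D requires some minimum number, n(D), which plausibly rises with D. If each copy supplies an amount p of MinC, the host supplies E, and cells die above L, then a lasting culture requires

E + p × n(D) < L.

For the empty vector, p is zero. Its health at 48 µg/ml therefore says nothing about this ceiling, which may be around ten times lower. Damage can also take generations to appear, so a first culture may grow at roughly four times the dose it can sustain.

The procedure follows from these two points. Start near 48/15, or 3.2 µg/ml, and test 48, 24, 12, 6, 3 and 1.5, with plasmid-free controls. Subculture each several times, spinning down a sample at every transfer. Reject doses that give blue supernatant, the mark of lysis. Keep one that supports continued growth, retains the plasmid and gives elevated MinC on an immunoblot.

This model is unverified, and the factors are borrowed from another cyanobacterium, so the series has the final word.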